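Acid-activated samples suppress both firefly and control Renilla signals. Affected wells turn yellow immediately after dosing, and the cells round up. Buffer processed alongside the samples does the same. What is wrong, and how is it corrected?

The samples are almost certainly still acidic. Immediate yellowing means the medium's pH has dropped, injuring the cells and lowering both luciferases. The buffer control implicates the neutralization step.

Titrate a mock sample with fresh 1.2 M NaOH containing 0.5 M HEPES. For 100 µL of sample plus 20 µL of 1 M HCl, expect to need roughly 20 µL. Aim for pH 7.2 to 7.6, and check each real sample on narrow-range paper.

Premix into medium containing 25 mM HEPES, keeping the sample at or below 10% of the well volume. If cells still round up at neutral pH, suspect the added salt and dilute further.

Discard the affected readings, including the ratios, and repeat once processed buffer gives the same Renilla signal as untreated wells.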